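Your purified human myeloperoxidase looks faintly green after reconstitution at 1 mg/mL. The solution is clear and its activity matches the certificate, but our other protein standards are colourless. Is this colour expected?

Yes, that colour is expected. Myeloperoxidase is naturally green, and at 1 mg/mL there is enough to see a faint tint. Its haem is covalently attached to the protein in an unusual way that shifts its absorption, whereas most protein standards absorb no visible light. With a clear solution and activity matching the certificate, you can go ahead and use it.

If you'd like a baseline for later comparison, scan it against the reconstitution buffer. You should see the main haem peak near 430 nm and a smaller one near 570 nm. At 1 mg/mL, A430 should be roughly 1.2 in a 1 cm path, and an A430/A280 ratio of about 0.7 to 0.85 is typical of a good preparation. The colour will disappear at working dilutions.

Store the stock as the datasheet directs, using single-use aliquots if you freeze it. Make working dilutions fresh in low-binding tubes, with about 0.1% BSA if your assay allows, because dilute MPO sticks readily to surfaces. Keep azide out of your buffers, since it inhibits the enzyme, and add peroxide only when you're ready to start the reaction.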